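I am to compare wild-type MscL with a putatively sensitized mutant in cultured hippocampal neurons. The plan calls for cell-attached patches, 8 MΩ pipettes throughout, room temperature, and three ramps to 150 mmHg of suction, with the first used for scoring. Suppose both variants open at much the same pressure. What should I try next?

Unequal tips would be the usual suspect, but the pipettes are matched. I'm more interested in the fact that I would be pulling on a sensor through a living structure, and scoring only the first pull. A support that resists at first and yields later can dominate early readings, making different sensors look alike.

Here the cytoskeleton probably holds back membrane stretch. That would push the mutant's apparent threshold up towards wild type, and I might abandon a mutation that works.

Early MscL responses in these patches are often partial, and a difference between variants may appear only in the full responses that come with repetition. So before changing constructs, I'll try about ten ramps per patch, letting the current recover each time. With variant and pressure hidden, I'll separate bursts of small events from larger, quieter currents that shut sharply on release. I'll average each class within each patch and compare variants on the full responses, with cells as replicates. Patches that never convert will be reported as such, without a partial threshold filling the gap.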